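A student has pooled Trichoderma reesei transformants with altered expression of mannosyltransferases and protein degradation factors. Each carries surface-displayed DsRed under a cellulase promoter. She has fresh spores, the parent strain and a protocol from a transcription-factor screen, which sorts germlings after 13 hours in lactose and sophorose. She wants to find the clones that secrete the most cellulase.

**Why might her protocol miss them?**

Glycosylation and degradation probably limit output only during heavy secretion, so improved germlings can resemble the parent. This explanation remains unproven.

**What should she do instead?**

She should induce library and parent mycelium on 2% cellulose for about 72 hours. Mycelium cannot pass the nozzle, so she should digest it to protoplasts, hold them in 1 M sorbitol and sort those outshining the parent.

**Won't digestion remove the DsRed?**

Enough fluorescence remains for sorting. Its location is unknown, so she must confirm secretion in flasks.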